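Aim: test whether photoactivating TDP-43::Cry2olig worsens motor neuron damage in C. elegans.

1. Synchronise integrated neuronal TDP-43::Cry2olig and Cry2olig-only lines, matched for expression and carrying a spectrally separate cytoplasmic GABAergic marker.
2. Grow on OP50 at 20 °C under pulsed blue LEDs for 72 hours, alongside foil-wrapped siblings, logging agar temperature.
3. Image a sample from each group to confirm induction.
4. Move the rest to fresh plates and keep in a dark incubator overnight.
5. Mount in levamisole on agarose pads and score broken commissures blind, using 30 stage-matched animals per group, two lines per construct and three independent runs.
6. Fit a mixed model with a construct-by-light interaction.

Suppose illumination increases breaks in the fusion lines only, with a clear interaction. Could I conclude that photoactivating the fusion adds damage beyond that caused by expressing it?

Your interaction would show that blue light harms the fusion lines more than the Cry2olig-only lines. With induction confirmed, temperature logged and equally illuminated controls gaining no breaks, photoactivation is the straightforward explanation. Foil-wrapped siblings supply the baseline for expression alone.

Does the overnight gap call for more work? Inclusions might dissolve, which would undermine an assay requiring their presence. Their lifetime is not consistent between laboratories, so check it locally before ever claiming persistence. However, a time course would take separate cohorts at each time point, and rescheduling would mean repeating three runs. Neither would change this conclusion, because broken commissures record injury whether or not inclusions remain, and repair would tend to reduce the difference.

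Go ahead as planned. A clear interaction would support your conclusion that photoactivating the fusion adds damage beyond expressing it.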